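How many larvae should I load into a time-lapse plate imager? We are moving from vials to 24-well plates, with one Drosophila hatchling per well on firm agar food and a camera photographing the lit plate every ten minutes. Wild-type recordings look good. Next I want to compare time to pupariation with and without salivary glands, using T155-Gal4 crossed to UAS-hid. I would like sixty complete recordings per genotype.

Loading that cross would give you no glandless puparia, and you might wrongly conclude that the glands are essential. T155, like AB1, C147 and 34B, leaves no surviving larvae with hid. The likely reason is expression in vital tissues, which more wells would not fix. Change the driver first.

1. Get a GawB-derived hsp70-Gal4 line, checking the construct because other heat-shock drivers may differ. A third-chromosome insertion works. You will never heat-shock it, since it is already active in the glands throughout larval life.

2. Cross it to UAS-nuclear-GFP and rear the offspring inside the imager. Check that only the glands glow in each of the three instars.

3. Cross the driver to flies carrying both UAS-hid and UAS-nuclear-GFP. Use the reporter-only offspring as controls.

4. Hold everything at 25°C from egg laying onward. Measure the temperature in a well with the lights running. It must stay below 30°C, during loading too, or Gal4 may be induced throughout the body. Even 29°C leaves little margin, and Gal80ts shifts to 30°C are ruled out.

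5. Give both genotypes fresh paste made from roughly equal parts dry yeast and water, and keep it moist, as small portions dry quickly. The glands are thought to lubricate food, so soft food matters.

6. Verify that glands are undetectable in living hid larvae and obvious in controls. Green nuclei elsewhere signal unwanted induction.

7. Run pilot plates and find the fraction p of hatchlings that pupariate. Load at least 60/p per genotype, using the lower confidence limit for p.

The support for this approach is qualitative. Survival, developmental delay and the timing of gland loss are not established, so keep recording well after the controls pupariate. Survival also cannot exclude damage to dispensable tissues, which matters when you interpret any delay.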